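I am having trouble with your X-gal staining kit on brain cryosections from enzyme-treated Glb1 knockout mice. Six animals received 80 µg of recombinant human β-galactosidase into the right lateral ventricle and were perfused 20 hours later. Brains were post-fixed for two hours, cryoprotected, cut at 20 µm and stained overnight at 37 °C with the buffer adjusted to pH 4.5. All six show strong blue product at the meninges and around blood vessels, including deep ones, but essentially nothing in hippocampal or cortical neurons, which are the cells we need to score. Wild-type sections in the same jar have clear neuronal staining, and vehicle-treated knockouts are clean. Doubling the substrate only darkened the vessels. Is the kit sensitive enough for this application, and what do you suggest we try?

Your controls show that the kit is working, and the likeliest problem is the 20 hour harvest. Ventricular enzyme spreads along the meninges and perivascular spaces first, and neurons may need longer to accumulate a detectable amount. Staining around deep vessels in all six mice indicates good delivery.

We suggest the following, in order:

- Keep the 80 µg dose and perfuse two or three mice each at 48 hours, 72 hours and one week. Return to the standard substrate concentration and include your 20 hour sections in the same run. Neuronal staining that emerges later confirms a timing problem.
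- Meanwhile, test for uptake below the detection limit, since X-gal can detect wild-type levels yet miss a small, useful fraction of them. Immunostain spare sections for human β-galactosidase, NeuN and LAMP1, adding tyramide amplification if needed. If neurons contain puncta, try 40 µm sections and a 30 minute post-fix, or score by immunofluorescence.
- If neurons remain negative, check uptake in deficient fibroblasts with and without 5 mM mannose 6-phosphate. Poor uptake suggests an underphosphorylated lot that needs replacing. Good, blockable uptake points to limited tissue penetration, for which repeated weekly dosing is the next step.

For scoring, use a light nuclear fast red counterstain, as haematoxylin can hide faint blue puncta.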